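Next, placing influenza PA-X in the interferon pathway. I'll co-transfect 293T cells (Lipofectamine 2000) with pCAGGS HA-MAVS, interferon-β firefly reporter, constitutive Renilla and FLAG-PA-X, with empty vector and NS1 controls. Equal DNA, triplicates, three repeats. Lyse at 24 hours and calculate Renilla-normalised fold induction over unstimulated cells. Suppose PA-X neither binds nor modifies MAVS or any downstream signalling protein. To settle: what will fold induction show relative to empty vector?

The obvious expectation is that a protein which leaves MAVS and its downstream partners alone will give the same fold induction as empty vector.

However, PA-X is a host shutoff endonuclease that degrades RNA polymerase II transcripts, including those from plasmids. HA-MAVS is made in the same cells over the same 24 hours, so its mRNA will be attacked and much less MAVS may accumulate. Equal DNA does not ensure an equal stimulus. Renilla can correct for losses shared by the two luciferases, but not for weaker promoter activation caused by having less MAVS. The two reporter transcripts may also differ in sensitivity, making the size of the effect hard to predict.

I'll blot for HA-MAVS, inspect raw Renilla counts and include a nuclease-dead PA-X mutant such as D108A. Placing PA-X would require matched MAVS protein levels and an upstream readout such as IRF3 phosphorylation.

Fold induction will most likely fall below empty vector, mimicking inhibition at or below MAVS even though PA-X acts on no signalling protein.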